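# Intravenous RCAS labels enough satellite cells in uninjured muscle to score a knockdown

When testing genes for a role in satellite cell quiescence, you might dismiss RCAS because it prefers dividing cells. Yet tail-vein RCAS labels enough satellite cells expressing its receptor, TVA, to score a knockdown without injury. This holds in the tibialis anterior of adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice, but isn't established for other muscles, other lines or aged animals. Results differ between labs, so check it in your own mice.

RCAS may infect some cells while they are quiescent. It could instead label the few that divide during dosing and then return to rest, in which case a phenotype could reflect failure to regain quiescence.

Start with concentrated RCASBP(A) carrying your shRNA and mCherry. Beginning three days after tamoxifen, inject it by tail vein on three consecutive days, and harvest three weeks after the last dose. This schedule works, though it isn't known to be better than others. With scrambled shRNA, over 95% of labeled single cells are Pax7+ and under 5% are MyoD+, and a small percentage of fibers are labeled. Use that baseline to tell whether the method is working. It describes the labeled cells, not the fraction of satellite cells you reach.

Begin with two readouts, comparing each with a titer-matched scrambled control: the MyoD+ fraction of labeled cells, and the ratio of labeled fibers to labeled single cells. A mix of hairpins against tristetraprolin (TTP) raises the MyoD+ fraction more than threefold and increases the fiber ratio, so it makes a useful positive control. Read both measures together, because losing single cells also raises the ratio, and confirm that your target is depleted.

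Fibers are unlabeled at roughly three days after infection, though the evidence is anecdotal. If your conclusion depends on later fiber labeling coming from fusion, add an early harvest once the pilot below succeeds. Unlabeled fibers argue against direct infection only if mCherry is already visible in satellite cells.

Before committing, give titered control virus to a few TVA-positive and TVA-negative mice, with continuous EdU throughout dosing and for several days afterward, and count labeled Pax7+ cells at three weeks. Proceed if labeling is scorable, depends on TVA and is mostly in EdU-negative cells. Otherwise, use a Pax7-CreERT2 conditional knockout or a vector that infects nondividing cells. If you need to alter most of the satellite cell pool, choose the conditional knockout.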